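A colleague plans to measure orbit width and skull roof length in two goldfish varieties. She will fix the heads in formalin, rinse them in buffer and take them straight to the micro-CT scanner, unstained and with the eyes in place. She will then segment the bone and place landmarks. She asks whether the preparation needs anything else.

The preparation is fine. Eyes become a concern in Lugol-stained heads, where the lenses soak up iodine and can cause artefacts, going by anecdotal evidence in goldfish and bamboo sharks. In that work, you remove the lenses beforehand and leave the eye cups. If the eyes matter or the specimen is irreplaceable, you first scan a stained spare with and without its lenses.

Her heads are unstained, so the lenses never meet iodine and cutting would gain nothing. She should scan them with the eyes intact, as planned.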